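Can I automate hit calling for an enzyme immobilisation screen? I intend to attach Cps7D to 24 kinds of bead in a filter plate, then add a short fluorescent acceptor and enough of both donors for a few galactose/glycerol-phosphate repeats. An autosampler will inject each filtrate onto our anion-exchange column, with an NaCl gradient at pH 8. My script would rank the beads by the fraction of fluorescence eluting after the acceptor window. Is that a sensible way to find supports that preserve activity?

Each retention time in your screen results from two opposing changes. Adding galactose makes a short acceptor elute sooner, and adding glycerol-phosphate makes it elute later. For Cps7D products on CarboPac PA100 with your eluent, these nearly balance, and chains with five added repeats can remain close to the acceptor. Putting the enzyme on beads does not change how those products elute, so your script could give an excellent support a score near zero.

Call hits by PAGE. For each support, include a well without acceptor, because untagged polymer made from scratch also stains. Try 10 µl of filtrate with 10 µl of 2 M sucrose for loading, run each pair on a 25% gel with unreacted acceptor, and stain with Alcian blue/silver. Score the presence of extension and leave repeat numbers unassigned, as resolution at this length is not established.

Save the automated HPLC for single-transfer assays or longer polymers. For this screen, shortlist the beads that give acceptor-dependent products on the gel, whatever the script scores them.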